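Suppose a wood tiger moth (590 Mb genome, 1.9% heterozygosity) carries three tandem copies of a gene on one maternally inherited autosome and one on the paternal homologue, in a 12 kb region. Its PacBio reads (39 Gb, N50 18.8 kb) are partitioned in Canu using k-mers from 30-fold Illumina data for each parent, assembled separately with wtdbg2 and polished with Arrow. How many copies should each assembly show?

The 39 Gb of reads give about 66-fold coverage of a 590 Mb genome, or 33-fold per haplotype, which is adequate for separate assemblies.

One risk is that reads go to the wrong parent, adding a false copy or erasing a real one. At 1.9% heterozygosity, however, the haplotypes differ about once every 50 bases, so a long read covers hundreds of differences. Only some yield parent-specific k-mers, and sequencing errors destroy many of those, but plenty should survive, and 30-fold parental data will identify them reliably. Changing the copy count would take several consistently misassigned reads competing against the correctly assigned majority. That is unlikely unless the parents share haplotypes across the locus and its flanks, which nothing here suggests.

A second risk is that wtdbg2 collapses similar tandem copies. This is mainly a problem when reads cannot bridge the array. Here the whole region is 12 kb, and half the sequenced bases lie in reads of at least 18.8 kb. As a rough estimate, five to ten reads per haplotype should span it with unique sequence on both sides, with more covering the internal junctions. Collapse is therefore possible but not the expected outcome. Arrow then corrects local errors and should leave the copy number alone.

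The maternal assembly should show three tandem copies and the paternal assembly one. Spanning reads and even depth across the locus in each read set would confirm the structure.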